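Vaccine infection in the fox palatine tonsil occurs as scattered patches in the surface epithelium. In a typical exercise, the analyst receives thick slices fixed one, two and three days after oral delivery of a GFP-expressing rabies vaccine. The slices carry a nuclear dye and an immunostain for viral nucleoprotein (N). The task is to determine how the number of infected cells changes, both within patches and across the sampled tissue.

Most beginners first scan for green patches and count the fluorescent cells in each. This works on the first day, when GFP and N overlap. From the second day, however, the balance shifts toward N, and heavily stained cells may lack GFP fluorescence. Stable N inclusions probably outlast the soluble reporter. A patch can therefore seem to shrink while its cells remain in place. Demanding both signals has the same defect.

Use N both to locate patches and to classify cells. Establish background with unvaccinated and secondary-only slices, then count every nucleated cell with cytoplasmic N above that level. Verify inclusions in cells lacking GFP, and flag debris or staining restricted to phagosomes. Record GFP as a property of cells already counted. Report cells per patch, and divide the total by the entire volume examined, including uninfected stretches, to obtain density.

The divergence rests on sparse, qualitative observations, so tabulate the GFP-negative share for every animal and day. Persistent N alone does not demonstrate continuing virus production.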